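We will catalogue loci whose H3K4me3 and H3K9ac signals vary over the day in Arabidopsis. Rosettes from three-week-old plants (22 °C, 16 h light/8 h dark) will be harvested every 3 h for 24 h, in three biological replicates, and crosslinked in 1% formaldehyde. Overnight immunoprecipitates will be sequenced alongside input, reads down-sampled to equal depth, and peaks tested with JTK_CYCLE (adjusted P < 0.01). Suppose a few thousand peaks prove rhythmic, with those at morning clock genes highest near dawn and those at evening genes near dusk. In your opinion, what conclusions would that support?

I start with a modified H3 tail on a nucleosome in a leaf. Formaldehyde fixes it to its DNA, fragmentation releases it, and the antibody recovers it. The yield depends on both how many nucleosomes occupy the site and what fraction carry the mark, and input corrects only poorly for occupancy. Could I be watching H3 come and go? A twofold rhythm would need a twofold occupancy change, with occupancy highest when these clock genes are active. Transcription tends, if anything, to displace promoter nucleosomes, so I doubt this explains the pattern. Occupancy may contribute at weakly cycling sites, but the amount of marked histone there would still be rhythmic.

Next, the recovered DNA becomes reads, and down-sampling leaves the absolute amount behind. A uniform genome-wide oscillation would disappear, while a large change at many sites could give stable ones a false opposite rhythm. However, neither a common scaling error nor varying recovery would readily put morning and evening genes at their own expected, opposite phases.

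Finally, I trace the timing back to plants experiencing light and darkness, so direct light responses and clock control are combined.

I would conclude that relative H3K4me3 and H3K9ac enrichment varies over the day at thousands of loci in these rosettes, with clock gene phases consistent with the marks accompanying active transcription. That supports your catalogue as planned, with phases resolved to roughly three hours. Claiming circadian control would require constant conditions, and claiming changes per nucleosome would require total H3 ChIP. The data would not establish that the marks drive transcription.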